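A volunteer sees a beach photograph, slightly different from one studied earlier, and presses "new". This is scored as spotting the difference, but forgetting the first beach prompts the same press. Poorly recalled categories can therefore look well discriminated.

One neuron fires, and another reliably stays quiet. An information score rewards this predictability, so the pair may be listed as an excitatory connection without being connected. Both measures pay equally for unlike events.

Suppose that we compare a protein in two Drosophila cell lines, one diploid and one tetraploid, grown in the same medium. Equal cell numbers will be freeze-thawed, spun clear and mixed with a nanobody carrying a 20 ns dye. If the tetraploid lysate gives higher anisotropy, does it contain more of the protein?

Again, distinct events yield one reading, favouring whichever group has more of the irrelevant event.

| Measure | Wanted | Also rewarded |
|---|---|---|
| "New" answers | Discrimination | Forgetting |
| Information | Excitation | Predictable silence |
| Anisotropy | Bound probe | Slowed free probe |

Tetraploid cells bring more DNA and may seem richer in target, probably through viscosity. For fly lysates, that remains a suspicion.

Clear supernatant retains DNA and RNA, so digest both before interpreting readings, blaming optics or setting limits. Try Benzonase with 5 mM MgCl2 for 90 minutes at 37 °C, keeping enzyme-free aliquots. If nucleic acids contribute, an irrelevant nanobody with the same dye should read lower after digestion. Subtract its reading, and compare only digested samples.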